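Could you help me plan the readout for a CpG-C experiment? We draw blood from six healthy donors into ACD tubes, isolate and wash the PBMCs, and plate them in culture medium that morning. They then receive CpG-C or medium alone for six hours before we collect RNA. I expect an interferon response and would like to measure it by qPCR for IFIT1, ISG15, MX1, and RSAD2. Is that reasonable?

A hasty answer based on "ACD," "CpG-C," and "six hours" would wrongly tell you to expect little interferon. That concern applies when oligonucleotides are added to diluted ACD whole blood, where IL-1/NF-κB genes can dominate instead. Results there are mixed across labs, so check with a pilot if you ever adopt that format. You are stimulating washed PBMCs, in which CpG-C is an established interferon inducer, so your prediction stands.

1. Confirm viability and plate equal numbers of cells promptly.
2. Titrate CpG-C around the supplier's recommended concentration, keeping an unstimulated well for every donor.
3. Include R848 to confirm interferon production and recombinant IFN-α to confirm responsiveness.
4. Normalize your four targets to stable reference genes, and calculate fold changes against each donor's own baseline.
5. Report those values and the percentage of targets induced at least twofold.

Expect the interferon genes to rise, by amounts that vary among donors. If they stay flat while both controls work, examine the CpG-C stock and dose.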